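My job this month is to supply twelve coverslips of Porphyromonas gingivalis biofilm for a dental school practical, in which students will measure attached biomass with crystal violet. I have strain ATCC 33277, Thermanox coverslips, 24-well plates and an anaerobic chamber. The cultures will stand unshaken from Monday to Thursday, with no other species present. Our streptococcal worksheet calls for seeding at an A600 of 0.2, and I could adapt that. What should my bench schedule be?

The line on that worksheet that needs the most thought is the seeding density. My instinct is to keep it or raise it, since this organism grows slowly and each feed will carry some cells away. But when ATCC 33277 grows alone on Thermanox in static culture, a heavier inoculum can give less biofilm, or even none. An A600 of 0.01 gives a clearly stainable layer in three days, feeding included, so there is no shortfall to make up.

The evidence on heavy seeding is thin and doesn't fix where the trouble starts, so I can't say that 0.2 would fail. I do know that 0.01 works, which is what the class needs.

My schedule will be as follows.

1. On Saturday I will start a culture, so that it is 48 hours old at seeding, and make sure I have pre-reduced brain heart infusion with hemin and menadione ready.
2. On Monday I will wash the cells once in phosphate-buffered saline (PBS) and seed them in that medium. The A600 of 0.01 is the final density in the well. From a suspension at 1.0, that means 10 µL in each final milliliter.
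3. I will incubate anaerobically for 72 hours, replacing about three-quarters of the medium on Tuesday and Wednesday. A coverslip in medium alone will get the same handling.
4. On Thursday I will rinse each coverslip once, gently, in PBS and hand it over for staining.

If a colleague follows the old worksheet and gets nearly bare plastic, I will suggest one check before any more cells go in. We would seed replicate coverslips at 0.2 and 0.01 from one culture, feed and rinse them alike, stain at 72 hours and subtract the medium-only value. Clearly weaker staining at 0.2 would make dropping to 0.01 the first remedy to try.

For my own twelve, I am writing 0.01 on the schedule.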